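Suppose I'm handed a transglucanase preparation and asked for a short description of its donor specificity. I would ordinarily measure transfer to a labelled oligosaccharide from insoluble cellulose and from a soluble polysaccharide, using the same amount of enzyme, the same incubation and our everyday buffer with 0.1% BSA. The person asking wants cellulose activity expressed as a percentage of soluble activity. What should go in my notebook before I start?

Identical buffer sounds like a fair comparison, but it need not suit the two donors equally. An enzyme of this kind can be held well below its attainable cellulose activity by a low BSA concentration that is perfectly adequate for a dissolved donor. I would then be writing down an assay condition as though it were specificity. That is known for just one enzyme, which makes it something to test in this preparation.

My first entry will be a two-by-two grid, with cellulose and soluble donor along one side and 0.1% and 3% (w/v) BSA along the other. I'll fill it with triplicates from a single batch, each corrected against heat-killed enzyme, and hold the cellulose form constant.

An increase confined to cellulose sends me to a titration, after which I'll try the least BSA that gives almost the whole increase. An increase on both donors means titrating both to learn whether the percentage moves. No increase on cellulose means staying at 0.1% and considering accessibility.

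My description will give the percentage together with the BSA concentration used for both donors.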